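Can treating everything alike be unfair? Consider the ultrasound used to disperse tiny plastic beads in culture medium. A setting that works for plain beads can, for reasons unknown, clump those with an amine coating. An apparent effect of the coating on cells may then really be an effect of clumps.

Or consider two related diabetes drugs given to newborn mice with brain injury. At the same dose, exendin-4 can protect while semaglutide fails, probably because it drives blood sugar too low. In both examples, the common setting has quietly favoured one contestant.

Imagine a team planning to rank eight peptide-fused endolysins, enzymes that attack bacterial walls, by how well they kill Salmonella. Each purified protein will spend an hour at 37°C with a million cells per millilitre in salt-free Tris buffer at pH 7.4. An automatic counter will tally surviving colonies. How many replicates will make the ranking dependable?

Eight different proteins are getting one liquid and one deadline, the equivalents of the single ultrasound setting and the single dose. Replication will shrink the error bars while leaving any ill-suited enzyme wrongly at the bottom.

That error can be enormous. A fusion that seems harmless in this buffer can kill in another, HEPES, at identical pH, or cut survivors more than a thousandfold over several hours in slightly more alkaline Tris. No one knows why, or how commonly.

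The team should first try every enzyme in both buffers, each at pH 7.4 and 8.0, counting survivors at the start and after 1, 3, 6 and 12 hours alongside matching enzyme-free samples. Replication comes next: three independent cultures to confirm any newly revealed killing, with all eight compared across the same conditions.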